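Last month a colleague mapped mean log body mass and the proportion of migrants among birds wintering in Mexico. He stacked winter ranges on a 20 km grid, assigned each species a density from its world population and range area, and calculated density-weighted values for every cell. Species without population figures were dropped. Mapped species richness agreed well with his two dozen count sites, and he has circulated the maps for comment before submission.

The weighting is the first thing I would change. A density averaged over a whole range is a poor guide to local numbers, and a few wrongly favored species can control a cell. Meanwhile, the bias it is meant to fix is often slight, because local abundance can be almost independent of traits. Treating all species alike usually reproduces count-based values as well or better.

Please restore the dropped species and recalculate. With S species in a cell, mean log mass is Σlog(mass)/S, and the migrant proportion is the number of full migrant species divided by S.

The richness agreement does not validate either map, since equally long lists can contain different birds. At each count site, calculate Σnt/Σn from effort-corrected counts n and traits t, and check whether log abundance relates to the trait. Regress mapped on observed values for both weightings, repeat with identical species sets, and report R² and slope. Expect flattened gradients either way.

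Experience outside North American winter communities is thin, and density weights do help some metrics. Retain them only where this comparison favors them.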